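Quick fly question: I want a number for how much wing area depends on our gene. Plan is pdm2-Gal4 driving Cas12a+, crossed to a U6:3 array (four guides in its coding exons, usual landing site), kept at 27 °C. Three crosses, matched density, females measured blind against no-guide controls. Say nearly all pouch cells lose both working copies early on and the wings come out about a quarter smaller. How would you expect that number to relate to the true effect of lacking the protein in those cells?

Your no-guide controls match the driver, nuclease and temperature, so the main thing they leave unmatched is DNA cutting. Four guides could conceivably cause enough damage to kill cells and shrink the wing regardless of the gene's function. However, that means only a handful of breaks per cell, all at one locus, and cutting stops once repair destroys the target sites. Wing discs also replace even substantial early cell loss through compensatory growth. To take a quarter off the adult wing, death would have to be heavy or sustained, and would probably also leave notches or disturbed veins. My rough expectation for cutting alone is zero to a few percent of area.

The opposite concern is that cells retain some function, making you underestimate the effect. Unedited cells or working in-frame alleles can do that in a mosaic, especially if those cells outgrow their neighbours. But you have stipulated that nearly all pouch cells lose both working copies early, and escapers with intact sites remain exposed to four guides while the nuclease is present. Existing RNA and protein will linger, but turnover and the remaining divisions should remove most of them: five divisions alone dilute them about thirtyfold. The protein would need to be unusually stable and effective at low levels for this to hide much, and nothing you describe suggests that.

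I would therefore expect your number to be close to the true effect, so that lacking the protein in those cells reduces wing area by about a quarter in females at 27 °C. An array cutting a gene irrelevant to wing growth would let you measure the small cost of cutting if you need finer precision, but I would go ahead as planned and report roughly 25% for pouch-specific loss.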